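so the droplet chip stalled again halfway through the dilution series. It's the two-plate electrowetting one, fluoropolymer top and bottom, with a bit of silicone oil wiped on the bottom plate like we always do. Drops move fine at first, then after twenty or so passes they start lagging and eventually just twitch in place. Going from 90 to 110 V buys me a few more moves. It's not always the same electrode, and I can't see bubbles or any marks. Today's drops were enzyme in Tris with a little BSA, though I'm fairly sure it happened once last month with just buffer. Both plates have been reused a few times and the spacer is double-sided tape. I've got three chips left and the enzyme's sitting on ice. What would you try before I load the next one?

I'd add Pluronic and give each drop a proper oil shell. My best bet today is protein fouling, since BSA sticks to fluoropolymer once a wiped film wears thin. Charge trapping comes next, and could explain the buffer-only stall. Extra voltage briefly overcomes either, but worsens charging.

Before using a new chip, spend ten minutes on the stalled one:

1. Check for fouling. With the power off, open it and slide a water drop across both plates. Snagging along the used track means deposits or worn coating. Add 0.05 to 0.1% Pluronic F-68 or F-127 to both sample and diluent, and omit BSA if the enzyme tolerates it.

2. Check for charging, ideally before opening it. If you use DC, reverse the polarity. Sudden recovery points to trapped charge, as does recovery after a grounded rest. Use AC at about 1 kHz if available, or alternate polarity, and switch electrodes off between moves. Check the top plate's ground contact too.

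3. Check the gap and drop size. Oil can loosen tape, and evaporation or uneven splits can leave a drop too small to overlap the next electrode. If topping it up restores motion, that's your cause. Use fresh tape, clear of the oil.

For the next run, take your least-used plates, including the top one, and rinse with water, then isopropanol. Dry them and reject any that still snag. Surround the drops with 1 to 5 cSt silicone oil, or fill the gap if your assay allows.

Start at 90 V or lower and run 40 passes with buffer plus Pluronic on a spare track. If that stalls, suspect charging or tired coating, and recoat before risking more chips. If it passes, load the enzyme, keeping a tube control to check that Pluronic doesn't alter activity.

If you need the data today, pipette the dilutions and use the chip only for the final mixing. Keep the enzyme concentrated on ice until then.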